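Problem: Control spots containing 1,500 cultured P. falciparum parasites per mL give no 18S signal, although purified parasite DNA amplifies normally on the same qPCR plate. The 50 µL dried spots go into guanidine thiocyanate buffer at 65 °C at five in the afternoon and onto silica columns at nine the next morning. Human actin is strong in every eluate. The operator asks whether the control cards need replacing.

Long, hot guanidine lysis can make sparse Plasmodium DNA undetectable while improving human DNA recovery. Strong actin therefore does not clear your extraction.

Keep the cards for now. Shake three fresh spots for just one hour at 65 °C, then bind, wash and elute without pausing. Process three overnight spots for comparison, and run duplicate 18S reactions. This check matters because the effect is known from only one laboratory. If the short incubation restores detection, limit lysis to one or two hours, optimise on parasite Ct, and re-extract earlier negatives from unused spots.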